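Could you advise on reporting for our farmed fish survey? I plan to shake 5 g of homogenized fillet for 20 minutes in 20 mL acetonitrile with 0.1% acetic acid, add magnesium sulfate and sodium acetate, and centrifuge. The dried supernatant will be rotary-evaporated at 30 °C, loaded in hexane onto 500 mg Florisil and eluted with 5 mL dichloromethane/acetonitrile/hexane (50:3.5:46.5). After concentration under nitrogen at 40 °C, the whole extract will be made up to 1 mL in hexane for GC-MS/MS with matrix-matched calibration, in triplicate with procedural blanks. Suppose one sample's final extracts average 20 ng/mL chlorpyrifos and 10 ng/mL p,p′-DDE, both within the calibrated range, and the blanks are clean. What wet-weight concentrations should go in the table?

I start with the residues in the fillet fat. Even at 10% lipid, only 0.5 g of fat competes with 20 mL of acetonitrile. Assuming a severalfold preference for fat, I estimate that roughly 10–20% of the DDE stays behind, and less chlorpyrifos. Salting out drives both into the acetonitrile, and the mild acidity degrades neither.

On the Florisil, 5 mL is several bed volumes of a solvent strong enough to elute both. DDE is barely retained even in hexane, so I would collect the loading effluent with the eluate. Neither compound should evaporate appreciably at 30–40 °C unless left dry under prolonged vacuum or nitrogen.

These look like ordinary, modest losses, far short of missing the residues. Matrix-matched calibration corrects the detector response, although it does not correct extraction recovery.

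Since the final 1 mL represents all 5 g, I divide by five and would enter 4.0 ng/g chlorpyrifos and 2.0 ng/g p,p′-DDE wet weight, equivalent to 4.0 and 2.0 µg/kg. I would label these as uncorrected for recovery and give the usual spiked-fillet recoveries alongside.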